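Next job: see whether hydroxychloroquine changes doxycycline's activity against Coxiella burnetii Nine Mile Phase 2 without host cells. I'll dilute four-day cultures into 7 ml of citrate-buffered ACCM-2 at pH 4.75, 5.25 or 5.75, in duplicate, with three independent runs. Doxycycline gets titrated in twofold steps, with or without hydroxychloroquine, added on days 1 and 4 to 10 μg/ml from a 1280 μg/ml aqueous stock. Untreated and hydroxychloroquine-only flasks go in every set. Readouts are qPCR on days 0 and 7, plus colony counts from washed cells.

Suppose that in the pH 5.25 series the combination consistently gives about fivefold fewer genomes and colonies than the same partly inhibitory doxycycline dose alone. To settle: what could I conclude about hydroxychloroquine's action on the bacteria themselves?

Because hydroxychloroquine is a weak base, the first thing to consider is whether it raises the medium's pH, which could slow Coxiella or improve doxycycline's activity without any direct action. However, 10 μg/ml is only about 25 to 30 μM, or at most about 60 μM after both additions. ACCM-2 contains tens of millimolar citrate, which buffers well at pH 5.25. Even if each molecule took up two protons, the shift would be roughly 0.01 unit or less, and the usual sulfate salt is already protonated. A fivefold difference would plausibly need tenths of a unit. The drug alkalinises vacuoles by accumulating to high concentrations in a tiny volume, which cannot happen to the bulk medium in your flask. Each addition is also only about 55 μl in 7 ml, so dilution is negligible.

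The other question is whether hydroxychloroquine enhances doxycycline or simply adds its own inhibition, and your hydroxychloroquine-only flasks address that. If they grow like untreated cultures, the result supports potentiation. If they also fall about fivefold, independent effects would explain the combination. Drug carried onto the plates is an unlikely explanation for the lower counts, since you wash the cells and qPCR shows the same difference.

You could conclude that, at pH 5.25 and this concentration, hydroxychloroquine acts on the bacteria to increase inhibition in the presence of doxycycline, without needing a host cell or vacuolar alkalinisation. Call it potentiation if the reduction exceeds what hydroxychloroquine alone predicts. The matching drop in genomes and colonies fits reduced replication, by a little over two doublings, and a claim of killing would need viable counts below the starting inoculum. The result would not identify a bacterial target or show how much this action contributes in infected cells, where raising vacuolar pH could still matter.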